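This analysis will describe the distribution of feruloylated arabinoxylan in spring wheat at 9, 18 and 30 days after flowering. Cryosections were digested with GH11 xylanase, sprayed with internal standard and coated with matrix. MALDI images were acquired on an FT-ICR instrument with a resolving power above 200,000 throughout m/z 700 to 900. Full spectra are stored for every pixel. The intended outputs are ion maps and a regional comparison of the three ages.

Signals near m/z 745 and 877 come from both feruloylated fragments and the M+2 isotopes of acetylated fragments, which abound in young grain. They lie about 0.01 Da apart and merge below a resolving power near 70,000, so routine TOF imaging requires acetylxylan esterase. This acquisition separates them comfortably, and the xylanase-only data will be used as collected. We will extract the feruloylated peaks at 745.215 and 877.257 with windows narrow enough to exclude their neighbors, then compare feruloylated-to-nonferuloylated ratios by region and age as relative indices.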